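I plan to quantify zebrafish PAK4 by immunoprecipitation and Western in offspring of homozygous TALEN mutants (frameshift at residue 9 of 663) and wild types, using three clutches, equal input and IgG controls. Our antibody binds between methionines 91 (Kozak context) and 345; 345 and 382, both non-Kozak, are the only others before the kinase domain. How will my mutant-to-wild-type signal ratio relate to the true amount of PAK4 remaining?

A frameshift at residue 9 can be bypassed by translation starting further downstream, so what matters is whether your antibody would see the resulting protein. The likeliest start is methionine 91, given its Kozak context. That would give a 573-residue product, roughly 10 kDa smaller than normal, which retains your epitope and would be detected.

Products starting at 345 or 382 would contain the kinase domain but escape the antibody. To make them, however, scanning ribosomes would have to pass the favourable start at 91, travel more than 750 further nucleotides and initiate in a poor context, so they are unlikely to contribute much. With both parents homozygous, there is also no maternally supplied wild-type protein.

With capture and detection in their linear ranges, your IgG-corrected ratio should be a good estimate of the fraction of PAK4 remaining. Count any specific shorter band in the total and report its size. If neither band appears, PAK4 is absent down to your detection limit.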